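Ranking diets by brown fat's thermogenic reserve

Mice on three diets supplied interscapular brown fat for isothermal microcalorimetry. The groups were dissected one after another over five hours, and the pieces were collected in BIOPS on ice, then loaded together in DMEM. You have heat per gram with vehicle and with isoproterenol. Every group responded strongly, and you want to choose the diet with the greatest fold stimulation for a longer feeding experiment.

Do not choose a diet from these ratios. Fold stimulation is stimulated heat divided by basal heat. Hours on ice, even in BIOPS, can halve the denominator while sparing the numerator, so a strong response can conceal a depressed baseline. Equilibrating for 45 minutes does not reliably restore it. Because diet also tracks time on ice here, no single correction factor can rescue the ranking.

To fix this, repeat the collection. Immerse each piece immediately in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin at 37 °C. Keep it there for at most six hours, and rotate among diets as you dissect. Expect basal heat close to that of fresh tissue.

Small losses remain possible, so include comparable pieces harvested just before loading. Subtract medium-only blanks, divide held basal heat per gram by fresh basal heat per gram, and examine the confidence interval. If it excludes losses large enough to alter your choice, rank the diets using the new data. Meanwhile, absolute stimulated output is the most defensible measurement from the original run.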